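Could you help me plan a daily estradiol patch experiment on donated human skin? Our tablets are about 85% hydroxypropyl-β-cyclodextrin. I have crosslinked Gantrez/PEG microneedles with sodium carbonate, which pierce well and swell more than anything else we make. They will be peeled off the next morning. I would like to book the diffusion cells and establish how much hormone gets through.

First establish whether those needles come out whole from under that tablet. Concentrated hydroxypropyl-β-cyclodextrin can cause your gel to shed tips within a day, however well it pierces. Extra swelling does not guarantee extra delivery either.

Make PVA/PVP your lead candidate. Cast an aqueous mixture of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight, dry it, and heat it at 130 °C for three hours.

Put both gels in skin for 24 hours, each under your real tablet and under a version with glucose substituted for cyclodextrin. At removal, view the arrays and unwiped skin under a microscope, matching anything in the pores to shortened needles. For every replicate, record the percentage of original needles missing tips.

Damage confined to cyclodextrin calls for a different gel, while damage with glucose too points to curing, swelling or handling. Compare estradiol permeation only among intact pairs. The evidence for this weakness is sparse and qualitative, so your own inspection must settle it for human skin.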